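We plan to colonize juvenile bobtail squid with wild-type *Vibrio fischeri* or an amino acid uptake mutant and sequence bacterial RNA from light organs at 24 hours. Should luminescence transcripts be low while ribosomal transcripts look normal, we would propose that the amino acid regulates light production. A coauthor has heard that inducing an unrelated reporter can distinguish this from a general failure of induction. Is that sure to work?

**Confidence.** It is not guaranteed. The test exposes a general defect in a bacterial uptake mutant inside cultured macrophages, but that finding has not been established in animals. The possibility justifies checking here, since normal ribosomal transcripts cannot exclude it. Wild-type symbionts will show whether induction works in the light organ.

**Procedure.** Both strains will carry an inducible fluorescent reporter unrelated to luminescence, verified in culture. Separate groups of squid will receive inducer or vehicle soon after colonization or at 24 hours. We will label all symbionts independently, calculate the fraction that are reporter-positive, and compare groups of the same age. Parallel animals will be homogenized and plated, as dead bacteria also give no signal.

**Decisions.** Failure in wild type, or a mutant that never responds, will send us back to troubleshoot the assay. An early response that disappears only in the mutant will be reported as a general induction defect. If both strains respond at 24 hours, we will proceed to study luminescence regulation and conditions within the light organ.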